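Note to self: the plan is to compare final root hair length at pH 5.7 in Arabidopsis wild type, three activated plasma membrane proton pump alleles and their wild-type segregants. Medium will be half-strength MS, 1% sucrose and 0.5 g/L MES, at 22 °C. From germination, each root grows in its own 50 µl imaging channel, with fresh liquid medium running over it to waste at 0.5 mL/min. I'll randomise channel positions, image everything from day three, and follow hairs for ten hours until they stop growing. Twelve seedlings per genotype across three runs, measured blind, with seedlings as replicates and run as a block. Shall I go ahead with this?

MES at 0.5 g/L is only about 2.5 mM, and activated proton pumps could acidify a small, stagnant volume despite it. Would the genotypes then be growing at different pH values? Here, 0.5 mL/min through 50 µl replaces the medium about every six seconds, leaving very little opportunity for bulk drift. The wall itself may remain more acidic in the mutants, but that is part of how the alleles act at an external pH of 5.7.

What else does the flow remove? It carries off exudates and ethylene, which can influence hair growth, while continually replacing phosphate. Lengths may therefore differ from those on agar. That does not undermine a comparison in a defined medium, and separate channels draining to waste prevent one genotype from conditioning another's surroundings.

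Could the flow disturb the hairs mechanically? The exact force depends on geometry, but a cross-section of around a square millimetre gives speeds near a centimetre per second and modest laminar shear. Roots experience it from germination, so there is no transfer or sudden onset of perfusion just before measurement. Continuous renewal also works against the oxygen shortage that submergence might otherwise cause.

Sucrose affects root development and can feed contaminants, but its concentration is common to all genotypes, and single-pass flow limits the accumulation of suspended microbes. Each channel uses 720 mL a day, a substantial but predictable amount of medium to prepare.

Does imaging add a treatment of its own? Light can affect roots, but all are imaged on the same schedule in randomised positions. Following hairs until they stop separates final length from growth rate. The segregants address genetic background, and using seedlings as replicates, with run as a block, avoids counting many hairs from one root as independent evidence. Twelve seedlings may miss a subtle difference but are reasonable for a clear one.

Go ahead as planned, since the perfusion holds the medium at the pH you intend to study and none of its side effects gives a good reason to change the design.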